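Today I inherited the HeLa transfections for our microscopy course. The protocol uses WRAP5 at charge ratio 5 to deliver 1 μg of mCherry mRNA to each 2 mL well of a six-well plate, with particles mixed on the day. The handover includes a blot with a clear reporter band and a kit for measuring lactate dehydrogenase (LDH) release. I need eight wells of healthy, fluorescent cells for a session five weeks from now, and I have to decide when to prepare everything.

Five weeks would be enough time to age the particles, so I should decide whether that would achieve anything. It matters when fresh WRAP5 complexes damage membranes, as they can at around 2 μg of mRNA in a well this size. A month of storage at 4 °C after mixing can then reduce leakage while preserving useful expression, perhaps by reducing free peptide.

My protocol uses 1 μg in 2 mL, however. That dose is nontoxic to HeLa cells even with fresh particles, and the blot shows that it produces the reporter. There is no damage for storage to relieve, so I will keep mixing on the day.

1. I will keep the mRNA frozen and the peptide unmixed, and seed cells so that I can transfect the day before the session. I will include extra wells for untreated and fully lysed controls.
2. I need 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide, in nanomoles. For eight wells, that is 3 × 8 × 5 ÷ 5, or 24 nmol of WRAP5.
3. I will dilute each component to the same volume in 5% glucose and pipette the mRNA into the peptide. The mixture will rest for 30 minutes before a five-minute sonication.
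4. I will check by dynamic light scattering for diameters of 50–90 nm and polydispersity of roughly 0.4 or less, sonicating for five more minutes if the preparation is heterogeneous.
5. The cells will get four hours with the particles in serum-free medium, since serum during uptake would cost me almost all the expression. Then I will add serum to 10%.
6. At 24 hours I will check fluorescence and run the routine LDH assay, taking percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated).

I expect leakage close to background. For now, I only need to check the stocks and book the instruments.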